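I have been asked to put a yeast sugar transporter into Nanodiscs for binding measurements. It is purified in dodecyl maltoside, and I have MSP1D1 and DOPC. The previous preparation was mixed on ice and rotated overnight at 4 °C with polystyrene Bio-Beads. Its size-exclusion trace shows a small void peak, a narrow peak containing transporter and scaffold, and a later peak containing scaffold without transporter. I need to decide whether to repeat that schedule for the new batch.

A trace like this arises as detergent leaves the mixed micelles and scaffold wraps around the remaining lipid. Discs that catch a transporter elute ahead of empty ones, while large aggregates run in the void.

When would the cold worry me? If methyl-β-cyclodextrin were removing the detergent, DOPC would form fewer, less uniform discs at low temperature despite remaining fluid. Capture is probably too fast for cold lipid exchange to keep pace. I would then assemble for 10–15 minutes at 30 °C and chill afterwards.

Here, though, beads take up the detergent over hours. There is no sudden capture, and DOPC is well above its phase transition, so I have no reason to warm the transporter. The narrow peak supports that reading.

I will keep the same ratios, mix on ice, add washed beads and rotate overnight at 4 °C. Tomorrow I will remove the beads, spin out aggregates and run the column cold without detergent. I will pool the fractions where a gel shows both transporter and scaffold.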